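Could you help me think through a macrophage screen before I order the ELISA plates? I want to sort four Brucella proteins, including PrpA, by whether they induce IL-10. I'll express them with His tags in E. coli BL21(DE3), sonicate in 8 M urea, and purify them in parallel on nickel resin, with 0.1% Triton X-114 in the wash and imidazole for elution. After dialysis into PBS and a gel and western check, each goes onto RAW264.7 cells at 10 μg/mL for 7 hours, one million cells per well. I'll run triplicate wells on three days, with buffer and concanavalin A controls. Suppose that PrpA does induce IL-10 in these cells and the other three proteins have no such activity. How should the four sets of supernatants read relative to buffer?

Let's start with what reaches the cells besides our protein. Everything comes from E. coli, and RAW264.7 cells can make IL-10 in response to its lipopolysaccharide. If enough came through, all four preparations could read positive, and neither the gel nor our buffer and concanavalin A controls would explain why.

So how much would we need? Roughly, a substantial IL-10 response at 7 hours takes nanograms of lipopolysaccharide per mL, generally more than a TNF response does. At 10 μg/mL protein, 1 ng/mL corresponds to about 1,000 endotoxin units per mg. A plain nickel preparation can exceed that, but we are washing immobilised, urea-unfolded protein with Triton X-114, which strips endotoxin efficiently and also helps remove lipoproteins. If we are left with a rough 1 to 100 units per mg, the cells see only 1 to 100 pg/mL. That might nudge a baseline, but it is unlikely to make an inactive protein look like an inducer.

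Could the detergent itself hide a response by harming the cells? It dialyses poorly, so we should rinse the resin with detergent-free buffer before eluting. After that rinse and dilution into medium, little should remain.

We should therefore expect the PrpA supernatants to show IL-10 clearly above buffer, with the other three at or near the buffer level. The screen should sort them as intended, and those three proteins, purified in parallel, give us a useful check on shared contamination. We can go ahead and order the plates.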